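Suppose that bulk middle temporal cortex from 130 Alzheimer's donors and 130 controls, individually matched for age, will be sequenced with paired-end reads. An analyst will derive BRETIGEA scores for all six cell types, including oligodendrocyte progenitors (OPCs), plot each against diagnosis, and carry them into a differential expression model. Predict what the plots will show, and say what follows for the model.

Model answer. Ordinary ageing might be expected to confound the comparison, but matching takes care of that.

Predicting a score from biology assumes that the score deserves its label. A method that extracts the dominant pattern from many variables always finds one, however weakly they are related, and that pattern need not represent the named quantity.

Neuronal and microglial markers are well enough related to support a prediction: neuronal scores should be lower in disease, and microglial scores higher. No dependable prediction is possible for OPCs, and a shift could be misread as proliferation or depletion.

In aged cortex, BRETIGEA's OPC markers intercorrelate at about 0.1, far below the 0.4–0.8 of other types, and produce unstable estimates. Why remains unknown. The analyst should inspect median pairwise correlations for the top 100 markers per type, then test stability by rescoring 100 times with 50 randomly chosen from the top 500 (25 from 250 for OPCs). Assuming these confirm the weakness, the model should contain only the neuron, astrocyte, microglia, oligodendrocyte and endothelial scores alongside diagnosis and the usual covariates.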